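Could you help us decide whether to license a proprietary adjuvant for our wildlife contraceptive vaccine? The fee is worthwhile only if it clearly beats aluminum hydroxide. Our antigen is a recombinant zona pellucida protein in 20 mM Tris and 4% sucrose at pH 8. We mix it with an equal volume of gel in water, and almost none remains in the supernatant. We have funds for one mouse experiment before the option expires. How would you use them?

I would first fix the alum arm, or you could pay for an advantage that sodium chloride would have given you. After dilution you have 10 mM Tris, roughly half of it charged. Using I = ½Σcz², with c the concentration and z the charge of each ion, ionic strength is only about 5 mM. Alum can underperform there however clean the supernatant looks.

Add 280 mM NaCl to your protein solution, giving 140 mM after mixing. Confirm that the protein remains soluble, keeps its epitopes and mostly binds. A drop to about three quarters bound is tolerable. Mix and hold every batch the same way.

Next, test this formulation against the proprietary product at three antigen doses in tenfold steps, keeping aluminum fixed and including protein alone. Add your present recipe if you can, since support for the salt effect is slim and your antigen may differ.

Measure titers after every injection, ideally with a functional assay, because a gap may emerge only after later boosts. Base the purchase on the margin over whichever alum formulation performs best in the mice.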